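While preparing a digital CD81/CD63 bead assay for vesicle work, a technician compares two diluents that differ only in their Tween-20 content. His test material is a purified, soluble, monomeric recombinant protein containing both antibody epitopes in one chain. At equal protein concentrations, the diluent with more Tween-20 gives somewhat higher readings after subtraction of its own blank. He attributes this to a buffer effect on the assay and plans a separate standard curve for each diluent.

Go ahead with a standard curve and blank in each diluent.

**1. When would a rise with Tween-20 need another explanation?**

With vesicles, detergent probably creates extra fragments carrying both markers. Their negative control should therefore be about 20 minutes of sonication alone.

**2. Could that be happening here?**

No. His material has no membrane to fragment, and Tween-20 cannot turn one protein chain into several targets.

**3. How should he proceed?**

He should dilute the standard serially in each buffer and read each recombinant test sample against the matching curve.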